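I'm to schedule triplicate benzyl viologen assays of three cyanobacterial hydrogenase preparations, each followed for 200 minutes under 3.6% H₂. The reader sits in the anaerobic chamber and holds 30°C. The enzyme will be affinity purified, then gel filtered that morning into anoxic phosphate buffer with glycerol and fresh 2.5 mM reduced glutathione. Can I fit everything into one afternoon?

Most people would ask about the room warming during a long run, but the reader controls its own temperature.

What could really lengthen my day is a cell-derived sample bringing other substances into a sensitive reaction and making it read low. Sheep nasal swab extracts can inhibit PCR so badly that dilution uncovers infections. Cleared hydrogenase extracts can likewise stall within about half an hour, probably through small inhibitors or residual oxygen, and need anaerobic desalting followed by glutathione.

That requires the original extract liquid to reach the wells. Mine will have been replaced during purification, and the final buffer already contains the thiol. Another column would merely exchange that buffer for more of the same.

So one afternoon will do. I'll put the nine assay wells on one plate with the usual blanks and standards, and book four and a half hours, including setup.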